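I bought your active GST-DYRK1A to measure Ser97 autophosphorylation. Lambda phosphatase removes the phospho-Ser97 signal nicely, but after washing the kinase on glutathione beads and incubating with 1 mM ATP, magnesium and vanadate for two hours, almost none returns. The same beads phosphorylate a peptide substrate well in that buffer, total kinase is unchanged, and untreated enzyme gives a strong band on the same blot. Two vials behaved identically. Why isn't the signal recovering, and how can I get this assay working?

Your enzyme is probably fine. Ser97 is autophosphorylated mainly by a transient folding intermediate of DYRK1A. The mature kinase phosphorylates peptides well but barely revisits that site, so more ATP, time or vials are unlikely to help.

You need kinase that has yet to pass that step:

- My first choice is to make GST-DYRK1A Y319E in E. coli (cold-shock vector, 1 mM IPTG, 24 hours at 6 °C). Cold holds back Ser97 phosphorylation, while the glutamate mimics the activation-loop phosphorylation it seems to need first. Cold-grown wild type won't respond. Purify cold, skip the phosphatase, and incubate the beads with and without 100 µM ATP in magnesium buffer for two hours at 37 °C.
- The mutant probably mimics the intermediate only partly, so confirm hits by cell-free expression. Translate tagged wild type, including its N-terminal region, in an E. coli system for about two hours at 30 °C, with compounds present from the start and DMSO at 1% or less. Pull down and blot for phospho-Ser97 and total.
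- For cellular activity, use inducible expression and add compound at induction, so that older phosphorylated protein doesn't mask inhibition.
- With your existing stock, try partial unfolding. Elute the dephosphorylated kinase, warm aliquots with ATP and magnesium at 37 to 50 °C for one to five minutes, then incubate at 30 °C. This is exploratory, and GST fusions may aggregate.

Residual lambda phosphatase is the other possibility, since your peptide could escape it. Incubate untreated enzyme with the washed beads in your reaction buffer without ATP. If its signal fades, wash more stringently and use fresh, activated vanadate.

For the cell-free run, include a kinase-dead K188R control and FINDY, a folding-intermediate inhibitor. Normalise to total kinase, because translation inhibitors also lower the phospho band.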